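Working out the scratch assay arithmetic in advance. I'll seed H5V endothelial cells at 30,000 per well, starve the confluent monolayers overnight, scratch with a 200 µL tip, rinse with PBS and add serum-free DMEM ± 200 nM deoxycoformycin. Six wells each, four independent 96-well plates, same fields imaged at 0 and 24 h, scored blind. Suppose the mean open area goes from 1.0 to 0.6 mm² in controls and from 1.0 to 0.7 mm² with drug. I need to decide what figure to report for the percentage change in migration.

Over 24 h, a gap can close by division as well as movement, so a drug that slowed growth could appear to slow migration. Here the cells are confluent, starved overnight and kept without serum, which should keep division low in both arms. To explain the whole difference, division would have to supply at least a quarter of control closure, and at that minimum the drug would have to abolish it. That is unlikely for 200 nM deoxycoformycin without added deoxyadenosine, so closure is a reasonable measure of migration.

The quantity to compare is the area covered. Controls cover 1.0 − 0.6 = 0.4 mm², or 40% of the wound. Treated cells cover 1.0 − 0.7 = 0.3 mm², or 30%. The starting areas match, so absolute and fractional closure give the same relative change: (0.3 − 0.4)/0.4 × 100 = −25%.

The gap between 40% and 30% is 10 percentage points of closure. Comparing 0.7 with 0.6 gives about 17%, but that describes the area left open.

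For the uncertainty, I'll average the six wells per condition within each plate and compare the paired plate means, giving n = 4, with a confidence interval from the four plate-level effects.

The figure to report is a 25% reduction in migration relative to control, measured as wound closure at 24 h (30% with drug versus 40% without).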